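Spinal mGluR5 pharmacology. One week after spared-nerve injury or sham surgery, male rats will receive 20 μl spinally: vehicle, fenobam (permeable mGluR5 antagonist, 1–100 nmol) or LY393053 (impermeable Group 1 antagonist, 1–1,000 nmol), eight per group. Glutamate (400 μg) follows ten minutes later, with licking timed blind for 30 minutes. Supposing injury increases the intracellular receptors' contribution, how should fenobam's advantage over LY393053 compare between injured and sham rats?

During the ten-minute wait, a superficial dorsal horn neuron encounters either fenobam, which reaches both surface and internal mGluR5, or LY393053, which remains outside. Glutamate then activates surface receptors immediately and reaches internal ones through transporters over seconds to minutes, well within the scoring period. Drug clearance may weaken late blockade, but should do so similarly after either surgery.

One concern is that LY393053 also blocks mGluR1. That extra action should strengthen its suppression of licking, however, and so works against a fenobam advantage. A constant mGluR1 contribution would largely drop out of the comparison between injured and sham rats. To mimic the predicted shift, it would have to shrink substantially after injury, which is unlikely in a sensitized cord. To hide the shift, it would have to grow as much as the intracellular contribution, which is possible but not suggested by anything given.

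The neuron also meets a large glutamate bolus, roughly 2.5 μmol, which could compete with LY393053 while leaving allosteric fenobam effective. Dilution and uptake rapidly lower its concentration, the LY393053 range extends to 1,000 nmol, and both groups receive the same challenge. This should mainly affect absolute potency.

Fenobam's advantage should therefore be larger in injured rats. It should suppress much of their enhanced licking, while LY393053 leaves a larger residual response driven from inside the cell. In shams, the drugs should be closer in effect, and LY393053 may match or exceed fenobam. The informative result is the drug-by-injury interaction across the dose-response curves, each referenced to its own vehicle group.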